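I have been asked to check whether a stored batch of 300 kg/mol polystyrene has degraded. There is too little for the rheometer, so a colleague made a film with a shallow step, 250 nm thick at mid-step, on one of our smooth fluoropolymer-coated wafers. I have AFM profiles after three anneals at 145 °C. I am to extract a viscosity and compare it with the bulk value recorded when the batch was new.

These are long chains on fluoropolymer, so they will slide even during gentle levelling. Above roughly 100 kg/mol, the slip length b plateaus near 300–350 nm, on the scale of monomer size times monomers between entanglements. Tens of nanometres would suit only short chains.

My speed-up is 1 + 3b/h₀ ≈ 1 + 3(340)/250, or about five. A no-slip fit would make intact polymer look five times less viscous, and I would wrongly blame degradation. I will anneal an identical film on bare silicon alongside, fit it with b = 0, and judge the batch from that viscosity.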